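Dear Mira,

A biochemist would naturally assume that if a protein complex looks unchanged after purification, a signalling enzyme has left it alone. But the enzyme may bind a tiny share of the complexes and alter those drastically. The intact majority swamps them, as unaffected parts can in any bulk measurement.

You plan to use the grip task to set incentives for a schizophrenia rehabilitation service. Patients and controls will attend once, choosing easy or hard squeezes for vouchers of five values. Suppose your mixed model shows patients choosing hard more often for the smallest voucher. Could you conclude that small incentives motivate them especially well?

Your group estimate is a bulk measurement too. Participants who always squeeze hard resemble the intact complexes, since vouchers change nothing in them. Having more among patients would make small incentives look potent, and could bury the others' weak response to large ones.

Hold that conclusion, then. Such people can be some three times as common among patients, and the model may not absorb them. Other laboratories have had mixed findings, so look for yourself. Count them in each group, and report every voucher's contrast with and without them. Keep both analyses, since exclusion itself lowers the mean. Describe their frequency as a separate finding, without calling it motivation, because its cause is unknown.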